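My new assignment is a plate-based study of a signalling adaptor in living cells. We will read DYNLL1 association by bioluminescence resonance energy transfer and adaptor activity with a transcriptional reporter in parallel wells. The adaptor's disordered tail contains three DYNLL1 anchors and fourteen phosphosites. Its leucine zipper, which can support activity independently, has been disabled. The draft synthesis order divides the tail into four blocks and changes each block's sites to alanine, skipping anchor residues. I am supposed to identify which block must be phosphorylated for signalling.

I need to redraw these blocks around what DYNLL1 actually touches. It holds a strand of about eight residues, and replacing a serine as far as five positions before an anchor can reduce binding. A block that clips two such strands could combine two mild defects. Without the zipper, that block might silence the reporter and become my top hit even if its phosphates do nothing. A plate reader cannot separate those explanations any better than a blot can.

1. I have no structure, so I will mask each anchor, at least five residues ahead of its first position and a small margin behind it. Ambiguous sites go under the mask.
2. I will order a main construct with every unmasked site changed to alanine, and restrict the four blocks to unmasked sites too. I cannot assume that gentler replacements or edits to kinase-recognition residues are harmless under the mask.
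3. Masked sites get their own wells, as single mutants and as combinations within and across motifs. Each single mutant starts from the parent, so no flanking change gets carried along.
4. Every plate gets the parent and a control with all three anchors disabled. All constructs keep the defective zipper. I will match donor and acceptor expression and look for intermediate binding signals, since a signal above the control does not guarantee enough binding for activity.
5. I will read binding before and after stimulating the kinase. If stimulation changes nothing and a mutant is low in both conditions, an altered contact is the likeliest cause. Support for that mechanism is still slim, and energy transfer also depends on geometry, so I will compare binding of unphosphorylated wild-type and mutant fragments in vitro.

If the main construct signals normally, I will report its sites as dispensable for this reporter, without extending that conclusion to masked sites. Any construct that lowers both signals stays unassigned until further evidence implicates phosphate.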